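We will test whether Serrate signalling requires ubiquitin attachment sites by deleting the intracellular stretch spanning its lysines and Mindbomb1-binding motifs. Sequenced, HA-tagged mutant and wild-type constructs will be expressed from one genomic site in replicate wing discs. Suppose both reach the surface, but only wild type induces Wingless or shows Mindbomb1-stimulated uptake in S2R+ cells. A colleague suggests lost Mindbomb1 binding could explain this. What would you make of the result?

Your deletion removes two consecutive steps, so it helps to ask how much each loss could explain. Mindbomb1 must first dock on Serrate's tail and then transfer ubiquitin to it. As a rough illustration, if losing the docking motifs weakened binding a hundredfold, and the ligase was not saturating, ubiquitination that normally takes minutes would take many hours. Stimulated uptake would disappear from an assay lasting about an hour, even if every lysine were still present. The disc has longer to respond, but Serrate is continually turned over, so the active pool would probably remain too small to induce Wingless. Lost binding alone is thus sufficient to give your entire result, and it is the expected consequence of deleting those motifs.

Poor expression or delivery is a much weaker explanation. The constructs share a genomic site and both reach the surface, so a modest difference, perhaps twofold, is unlikely to explain complete failure in both assays. However, those controls say nothing about ligase recruitment. Nor does agreement between Wingless and uptake separate the explanations, since both depend on Mindbomb1 docking.

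Your colleague is right. The result shows that the deleted stretch is needed for signalling and Mindbomb1-stimulated uptake, but it cannot show that the ubiquitin attachment sites are the reason, even though they may well be required. To test that, replace the intracellular lysines with arginines in full-length Serrate, keeping the motifs otherwise intact and checking that no cytoplasmic linker adds a lysine. Express it from the same site, and confirm both surface delivery and retained Mindbomb1 binding, for example by co-immunoprecipitation alongside wild type and the deletion. If that variant still binds but loses ubiquitination, uptake and Wingless induction, you will have good evidence that the attachment sites themselves are required.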